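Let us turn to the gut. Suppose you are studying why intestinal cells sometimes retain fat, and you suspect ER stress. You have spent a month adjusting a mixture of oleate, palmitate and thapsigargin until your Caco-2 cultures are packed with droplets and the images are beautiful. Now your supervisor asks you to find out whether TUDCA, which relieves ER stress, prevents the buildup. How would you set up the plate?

Most of you would add it to your best mixture. But cells given abundant fat store it without any help from thapsigargin. If that accounts for half your signal, cancelling the stressor perfectly still leaves half. Worse, at high palmitate, a chaperone that works at low palmitate may do nothing visible. We do not fully know why.

So turn the palmitate down in steps, through 200, 100 and 50 micromolar to zero. Leave 25 micromolar oleate throughout, so that the cells have something to store. At each step, plate fat alone, fat with thapsigargin, and both of those after TUDCA pretreatment.

Now ask two questions at every step. How much lipid per cell did thapsigargin add over the matching fat-only wells? And what fraction of that addition did TUDCA take away? Base your test on the lightest load with a convincing addition, and repeat it on fresh cultures.

The guidance on doses is thin and comes from liver cells, so let your own series choose. Also check that TUDCA lowers CHOP and spliced XBP1 at around four hours. Otherwise, unchanged droplets tell you little.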